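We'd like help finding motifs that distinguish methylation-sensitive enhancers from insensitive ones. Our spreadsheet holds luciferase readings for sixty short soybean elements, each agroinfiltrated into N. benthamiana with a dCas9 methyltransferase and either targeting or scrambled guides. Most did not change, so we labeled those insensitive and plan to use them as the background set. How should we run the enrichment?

Unchanged readings arise when an element ignores methylation, when editing fails, or possibly when the leaf has already methylated it. Your background could therefore contain sensitive enhancers. Before searching, retest it with the demethylase dCas9-TET1, using central and terminal guides separately. Divide each within-leaf targeting/scrambled ratio by its dead-TET1 counterpart, and relabel elements that consistently depart from one. How often host methylation hides responses is unknown, so admit elements to the background only when bisulfite sequencing shows methylation changed while output held steady. Saturated elements can undergo methylation addition in methylation-free yeast, but yeast negatives do not qualify as background.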